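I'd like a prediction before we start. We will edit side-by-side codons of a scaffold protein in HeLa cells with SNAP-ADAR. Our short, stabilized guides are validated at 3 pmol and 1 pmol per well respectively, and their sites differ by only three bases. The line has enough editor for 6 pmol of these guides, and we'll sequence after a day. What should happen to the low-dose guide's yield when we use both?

Running out of enzyme is the natural fear, but your 4 pmol total is within the line's capacity.

That leaves a scarce reagent sharing its destination with an abundant one. Numbers decide such a contest when the winner keeps the seat. They matter much less when occupants leave quickly and what they accomplish is irreversible.

Your guides probably behave in the second way. Even a roughly tenfold excess of a matching guide that can't recruit the enzyme barely lowers editing. I would expect the low-dose guide to stay near its usual yield, so forecasting a quarter share would be too gloomy and would invite needless changes.

Transfect both together in one mix, at their existing 3 pmol and 1 pmol, with no head start for the scarcer guide and no new dual-site design. Experience with overlapping pairs is slight, so include wells in which each guide's partner is replaced by the same amount of a non-overlapping, enzyme-recruiting guide. If the Sanger yields agree, keep the single mix.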